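Dear colleague,

Just 0.01% saponin, kept in every staining buffer, can erase a membrane protein from the edge of an older cultured Toxoplasma cyst. The detergent is there to admit antibodies, but it also extracts their target, so the protein appears to have relocated.

Something comparable happens when ribosomes are extracted and spun through sucrose. A small RNA slips off along the way and seems never to have been bound, although the ribosomes look perfect. In each case, a loss caused by the method passes for biology. Keep that in mind for your project.

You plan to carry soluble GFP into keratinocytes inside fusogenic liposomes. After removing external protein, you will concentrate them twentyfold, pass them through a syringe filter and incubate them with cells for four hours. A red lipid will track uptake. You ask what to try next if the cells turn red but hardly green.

Your tracer is built into the carrier, but your payload is only trapped, and processing may part them. The lipid could persist like the ribosomes while GFP departs like the RNA or the cyst protein. You would suspect poor loading and spend weeks reformulating. Nor can you fix your sample, as the RNA workers do, since it must still deliver.

I would examine the filter first. Concentrated baculovirus can lose much of its ability to deliver enclosed protein on filtration, probably through envelope shear, while retaining nearly all its titre. Many liposomes filter well, so treat this as a lead. Filter your next batch while dilute, concentrate it aseptically and check for contamination. Refilter one portion, apply both at equal, non-saturating lipid doses, and let the green signal in cells decide whether that step stays.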